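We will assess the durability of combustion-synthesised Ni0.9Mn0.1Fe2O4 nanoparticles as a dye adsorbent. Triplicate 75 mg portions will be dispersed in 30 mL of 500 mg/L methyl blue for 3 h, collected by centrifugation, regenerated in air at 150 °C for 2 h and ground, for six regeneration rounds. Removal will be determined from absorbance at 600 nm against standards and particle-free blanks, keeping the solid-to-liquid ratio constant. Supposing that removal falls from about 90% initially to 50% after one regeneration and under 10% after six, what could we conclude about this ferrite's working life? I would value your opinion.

I first wonder what regeneration by mild heating was designed for. It suits adsorbents holding water or volatile solvents, and relies on the adsorbate leaving as vapour. Methyl blue is a sulfonated salt of about 800 g/mol. It won't evaporate at 150 °C, and burning it off would take several hundred degrees. With no washing step, I expect this treatment simply to dry the dye onto the particles.

Would enough remain to matter? Each round supplies 15 mg of dye to 75 mg of solid, or 200 mg/g. Removing 90% loads 180 mg/g, and the next 50% brings the total to 280 mg/g. Those are substantial loadings, so progressive saturation could readily explain the whole decline.

Could the ferrite itself be deteriorating? Sintering is unlikely at 150 °C in a spinel made by combustion, and the constant solid-to-liquid ratio accounts for handling losses.

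I would therefore conclude that this regeneration fails to restore capacity, leaving the ferrite's working life unknown. To measure that, I would try eluting with dilute alkali and rinsing to neutrality, measuring recovered dye after readjusting the pH because alkali fades it. Alternatively, I would calcine at roughly 400 to 500 °C, alongside a dye-free heated control. I would confirm dye removal by carbon analysis before repeating the six rounds.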